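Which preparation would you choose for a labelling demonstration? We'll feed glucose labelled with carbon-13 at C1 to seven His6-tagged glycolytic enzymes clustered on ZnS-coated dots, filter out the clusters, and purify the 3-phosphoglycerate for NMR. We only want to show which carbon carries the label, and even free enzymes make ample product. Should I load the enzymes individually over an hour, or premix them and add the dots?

Particles might spoil the spectrum, but your filtration removes them. Your two routes could build different clusters, since components that bind fast and stay put probably get their neighbours from the order of arrival. Loading in pathway order, 10 minutes apart, can thus raise flux over premixing. Findings vary among labs, so check that if you ever need rates.

Your question, though, is where an atom ends up. The reaction chemistry sends glucose C1 to C3 of the product however quickly intermediates travel, and you will have enough material either way. Save the hour, premix the enzymes, and add the dots.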